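Can two things in one resin block be trusted to change together? Apparently not, from my reading on X-ray scattering. In muscle embedded in Technovit 9100, filament spacings contract by roughly a third, while collagen's peaks disappear altogether. Nobody knows why they go. What I take from it is that each component needs its own reference.

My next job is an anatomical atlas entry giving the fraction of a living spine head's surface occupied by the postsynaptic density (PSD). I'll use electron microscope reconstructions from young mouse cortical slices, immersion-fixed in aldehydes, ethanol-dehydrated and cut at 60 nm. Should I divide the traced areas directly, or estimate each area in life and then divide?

A ratio feels safe, but it cancels a distortion only when numerator and denominator share it. Processing can pull water out of a soft compartment without much affecting a dense one. My head corresponds to the contracting lattice, and my PSD to the neighbour with a different fate. The match stops there, since the PSD remains measurable and, in slices like these, keeps its size.

If heads shrink by the roughly 18% in diameter that this preparation can cause, direct division will overstate coverage by about half.

So I'll convert each structure separately. The starting factors are ×1.22 for head diameter, hence ×1.49 for membrane area and ×1.81 for volume, and ×1 for PSDs. Reports from other labs are inconsistent, so I'll request high-pressure-frozen slices from the same mice and compare about 300 profiles per condition, checking head areas and PSD lengths independently before anything enters the atlas.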